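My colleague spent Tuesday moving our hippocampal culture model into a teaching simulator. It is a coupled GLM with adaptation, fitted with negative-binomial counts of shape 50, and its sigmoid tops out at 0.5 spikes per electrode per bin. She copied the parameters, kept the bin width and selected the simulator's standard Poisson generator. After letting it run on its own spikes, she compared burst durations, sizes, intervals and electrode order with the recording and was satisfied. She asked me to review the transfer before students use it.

The transfer is sound, and she can release it as it stands.

Changing the spike generator causes trouble when a saturating network depends on overdispersion to escape its active state. If the mean count λ during bursts reaches or exceeds the shape r, negative-binomial sampling produces many more empty bins than Poisson sampling does. Those gaps appear to help terminate bursts, so the same weights driven by Poisson spikes can give frequent, overlong events.

Here, however, λ cannot exceed 0.5 and r is 50. The ratio of the two variances, 1 + λ/r, is therefore at most 1.01. Even at the ceiling, either distribution leaves about 61% of bins empty. The original model had practically no extra silence for the new generator to take away, and whatever ended its bursts before will still do so.

Copying the parameters and using the built-in generator was the right choice. There is no reason to write a custom sampler or fit again. Her comparison of an autonomous run with the recording is the normal acceptance check, and she has already done it.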